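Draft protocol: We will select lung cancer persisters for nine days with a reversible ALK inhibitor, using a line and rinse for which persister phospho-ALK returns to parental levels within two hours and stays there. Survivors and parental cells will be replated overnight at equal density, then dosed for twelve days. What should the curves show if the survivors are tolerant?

Comments: Unequal seeding is the familiar objection, but the densities are matched. The control's previous exposure is more interesting, since a treatment that lingers in the baseline shrinks the apparent effect of repeating it. Alectinib persisters still have suppressed ALK after a day off drug, which can exaggerate tolerance.

That bias needs inhibition to last into the assay. Here it ends within two hours, long before dosing, so tolerance should appear as higher relative viability than in parental cells, and can be read at face value.

1. Rinse and replate overnight as drafted.
2. Add the dilution series and vehicle.
3. Normalise each population to its own vehicle wells and compare the curves.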